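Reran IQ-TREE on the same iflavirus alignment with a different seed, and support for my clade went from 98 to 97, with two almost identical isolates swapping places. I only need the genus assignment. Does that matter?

No, that doesn't matter. The tree search and bootstrap resampling both involve randomness, so 98 versus 97 is ordinary variation, and both exceed the usual ultrafast bootstrap threshold of 95. Nearly identical isolates swap because there are too few differences to resolve their order.

Provided your sequence falls within Iflavirus in both trees, with recognised members and suitable outgroups included, go ahead with the assignment. Use the run with the better log-likelihood and report its support value, along with the model, IQ-TREE version and seed.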